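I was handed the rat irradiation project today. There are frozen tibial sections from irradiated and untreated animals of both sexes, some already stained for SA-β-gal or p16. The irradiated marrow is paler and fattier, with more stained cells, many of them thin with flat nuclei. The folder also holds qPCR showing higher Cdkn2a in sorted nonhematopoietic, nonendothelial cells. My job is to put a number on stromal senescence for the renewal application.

Before counting, I need to know whose flat nuclei those are. A fat cell's nucleus and rim can look just like a stromal cell pressed against it. In repeatedly injured mouse marrow, these markers sit mainly in adipocytes. That evidence is narrow and may not carry over to irradiated rats, so I have to measure the split here.

The qPCR cannot do it for me. The sorted fraction is a mixture, and most mature adipocytes never reached the tube.

I will pair each marker with perilipin and a LepR antibody validated in rat, then trace positive nuclei through z-stacks. For every animal, I will record total and positive cells per marrow area among adipocytes, perilipin-negative LepR-positive stroma, and everything else. Dividing a type's positives by all positives tells me where the signal lives. Dividing them by that type's total tells me how often it stains.

I will compare with untreated rats of the same sex. If fat cells multiply while the rates hold steady, I will describe altered composition. Only a higher stromal rate would support the application's claim.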